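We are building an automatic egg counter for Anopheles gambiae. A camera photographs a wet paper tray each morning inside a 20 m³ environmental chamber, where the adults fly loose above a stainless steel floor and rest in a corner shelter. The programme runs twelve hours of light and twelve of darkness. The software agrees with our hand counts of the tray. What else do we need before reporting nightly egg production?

A tray count arises only from eggs that females place on the tray. In a large, dark chamber they often lay on reflective flooring, so even perfect software can underestimate production.

Move the tray beside the shelter and mount a cool, faint LED to illuminate just the paper. Programme it to remain on throughout the dark phase of every collection. This practice has had little formal testing, so compare tray and floor eggs with the LED on and off, cleaning between nights, before treating the camera's figure as total output.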